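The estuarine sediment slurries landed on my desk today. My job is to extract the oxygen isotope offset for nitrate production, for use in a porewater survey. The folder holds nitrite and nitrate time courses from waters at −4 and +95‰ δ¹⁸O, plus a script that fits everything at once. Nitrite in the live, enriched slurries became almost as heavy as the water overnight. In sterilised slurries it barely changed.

That overnight jump means rapid biological oxygen exchange with water. If I model it imperfectly, even the combined offset, E ≈ ⅔δnitrite + ⅓δwater − δnew nitrate, could drift with the label, and this script would average the bias in. I'll split fresh slurry across unlabelled, +25, +55 and +110‰ triplicates, fit bottles individually, and plot all parameters against water δ¹⁸O. I don't know that sediments show this drift, but only flat plots justify pooling. If a slope persists, I'll provisionally favour near-natural values and carry the spread as model uncertainty.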